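## A cloning strain can return only broken operons

Assemblies of a complete BREX phage-defence operon transformed into a standard E. coli cloning strain can come back with inactivating mutations in essentially every clone. Direct transformation into a strain that maintains the active system gives intact ones. Unnoticed damage can erase roughly hundredfold protection and make a harmless point mutation look disabling. Your best bet is to transform straight into a strain known to maintain the active operon.

The difference between hosts is bench experience and not a like-for-like comparison, so the quality of the PCR fragments or assembly could also be responsible. One possible explanation is that the active system harms some hosts, which selects for defective copies.

## Building and testing a mutant

Make and verify the mutation in a plasmid carrying only the target gene. Amplify that gene, and amplify the rest of the operon plasmid as two overlapping fragments. Gel-purify all three, join them by Gibson assembly and transform the reaction directly into a strain known to maintain the active system. For a pACYC vector with chloramphenicol resistance, select at 25 µg/mL.

Sequence the whole plasmid from several colonies, because damage can lie far from the edit and the junctions. Run plaque assays beside the wild-type operon, an empty vector and a deletion of the target gene, with at least three biological replicates. Fold protection is the phage titre on the empty-vector strain divided by the titre on the test strain.

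## Checking the host

If clones keep coming back broken, or you need the cloning strain, split one assembly reaction, and separately a verified wild-type plasmid, between both strains and sequence several whole plasmids from each. Damage confined to one strain points to that host, while damage confined to the assembly in both strains points to the fragments or your mutation.

## How far this holds

This experience covers BrxL-mutant assemblies of the Acinetobacter sp. 394 type I BREX operon on pACYC, with DH10B as the cloning strain and ER2683 as the strain that maintains the active system. Check before relying on it for other operons or hosts, and do not assume that another cloning strain is safe. Ordinary cloning strains remain right for harmless single genes and for operons known to be stable in them.

By default, transform a complete BREX assembly directly into a strain that maintains the active system, sequence the whole plasmid and keep verified stocks in that same host.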